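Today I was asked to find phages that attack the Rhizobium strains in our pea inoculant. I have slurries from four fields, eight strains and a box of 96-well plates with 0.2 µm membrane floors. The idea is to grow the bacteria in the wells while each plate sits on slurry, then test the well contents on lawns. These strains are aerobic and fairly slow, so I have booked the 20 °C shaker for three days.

Most people would start with a loose lid, hoping to supply oxygen and let evaporation draw phages upward. But the slurry will not dependably top the wells up, so that choice lowers broth titres and can eliminate recovery from agar. Phages cross into closed wells anyway.

My plan therefore centres on adhesive PCR film, rubbed down on every rim with the membranes clear of the bench. Breathable film could still let liquid escape, and I have not validated it.

With the underdrains off, I will inoculate generously into broth and 0.5% agar, both containing 1 mM CaCl2, and apply the film. The plates will sit on slurry in lidded, Parafilm-wrapped trays for 68 hours at 100 rpm. I will check volumes, loosen each agar well with 100 µL of phage buffer, refilter and spot.

Aerobes can yield phages when sealed, though I have no direct evidence for these strains. Before using field samples, I will supply a known phage at 10^6 PFU/mL underneath and look for well titres far above the reservoir's.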